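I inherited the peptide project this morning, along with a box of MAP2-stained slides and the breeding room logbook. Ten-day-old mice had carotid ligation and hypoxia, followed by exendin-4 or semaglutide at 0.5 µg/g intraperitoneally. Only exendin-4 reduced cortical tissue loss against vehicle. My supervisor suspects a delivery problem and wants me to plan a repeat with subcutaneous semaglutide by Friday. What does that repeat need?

I need glucose readings before anything else. Injured pups can become rapidly, even fatally, hypoglycaemic on this much semaglutide while tolerating exendin-4, and injecting subcutaneously won't prevent it. The added damage could be hiding protection.

I'll tally the logbook's deaths by treatment, then sample injured pups at baseline, 30 minutes, 2 hours and 24 hours. If glucose drops, I'll compare vehicle with single 0.25 and 0.5 µg/g doses, each with and without oral glucose at 2 mg/g, rechecking levels afterwards. This explanation rests on little evidence, but rescue at 0.5 against supplemented vehicle would support it.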